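Does an unchanging amount mean that nothing has changed? When protein synthesis is halted in yeast carrying a stable prion, aggregates continue capturing soluble protein. A mutant that dissolves aggregates may release just enough to offset this capture. The soluble pool stays level, and an active mutant looks inert.

A small amount can be equally deceptive. A tagged protein sent into plant peroxisomes can deliver plenty of RNA cargo while remaining barely detectable there, possibly because the tag promotes its destruction or export. In both cases, the contents of a compartment reflect losses as well as gains.

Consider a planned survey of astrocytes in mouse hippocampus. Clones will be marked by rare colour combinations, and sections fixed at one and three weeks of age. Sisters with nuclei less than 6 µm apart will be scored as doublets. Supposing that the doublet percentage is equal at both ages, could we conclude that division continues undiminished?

Here too, a pool stands in for its supply, and a change in outflow could conceal a change in inflow. Division fills the doublet pool and separation drains it. Were both to slow, we would credit the older hippocampus with divisions that never happen.

The neighbouring cortex justifies this concern. There, doublets hold roughly a fifth of labelled astrocytes at postnatal days 4, 7 and 21, while proliferation nearly ceases. Sisters separate less with age, many apparently remaining side by side, so proximity cannot date a division. The hippocampus needs its own test. Stain for Ki67 at both ages, and measure sister spacing 24 and 48 hours after EdU. Claim continued division only if EdU or Ki67 labelling is sustained.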